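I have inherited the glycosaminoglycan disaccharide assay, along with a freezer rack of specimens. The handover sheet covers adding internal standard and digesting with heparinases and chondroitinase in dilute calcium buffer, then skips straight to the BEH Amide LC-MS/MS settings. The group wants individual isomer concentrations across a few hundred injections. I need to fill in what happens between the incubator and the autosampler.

Heating will stop the enzymes, but I still need EDTA to protect the column. Without it, these digests reportedly erode separation quickly, letting neighboring isomers inflate each other. I'll add it after digestion to 2.5 mM in every well, checking that this exceeds total calcium plus magnesium. Then I'll heat for 10 minutes at 95 °C, spin, filter and add one volume of acetonitrile. I want 30 kDa regenerated cellulose, because polyethersulfone and polypropylene filters can give off PEG-like polymers. Calcium's role remains unproven, so I'll chart a control pool's resolution throughout.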